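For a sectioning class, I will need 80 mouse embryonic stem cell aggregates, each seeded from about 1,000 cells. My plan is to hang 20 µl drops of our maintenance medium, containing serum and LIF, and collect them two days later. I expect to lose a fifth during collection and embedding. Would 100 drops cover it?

Aggregates arise as suspended cells collect at the bottom of a drop and stick together. In serum-free N2B27, mouse embryonic stem cells end up in several unequal clusters, so round-bottomed wells are the usual choice there. Your medium contains serum and LIF, in which each drop forms one aggregate, so counting drops does count aggregates.

Divide the number needed by the fraction recovered, which gives 80/0.8, or 100 drops. Prepare 50,000 cells per ml and hang your 100 drops, with a few spares for a margin.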